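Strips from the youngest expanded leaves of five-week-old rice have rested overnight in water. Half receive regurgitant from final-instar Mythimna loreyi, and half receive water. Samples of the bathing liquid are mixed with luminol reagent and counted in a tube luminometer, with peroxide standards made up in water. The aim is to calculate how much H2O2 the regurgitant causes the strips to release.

Write background-corrected light as L = qkC, where C is peroxide concentration, k is the slope in water, and q is the fraction of light remaining. Water standards therefore report qC. Crude regurgitant lowers q enough to conceal a burst, even at 1:500. Dilution raises q but weakens elicitation, lowering C, and heat is unlikely to remove the apparently small inhibitor. Separating by size raises q while retaining elicitor activity. Hence, dialyze at a 3.5 kDa cut-off, apply the retained fraction at 1:100, and measure at zero, one, three and five hours.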